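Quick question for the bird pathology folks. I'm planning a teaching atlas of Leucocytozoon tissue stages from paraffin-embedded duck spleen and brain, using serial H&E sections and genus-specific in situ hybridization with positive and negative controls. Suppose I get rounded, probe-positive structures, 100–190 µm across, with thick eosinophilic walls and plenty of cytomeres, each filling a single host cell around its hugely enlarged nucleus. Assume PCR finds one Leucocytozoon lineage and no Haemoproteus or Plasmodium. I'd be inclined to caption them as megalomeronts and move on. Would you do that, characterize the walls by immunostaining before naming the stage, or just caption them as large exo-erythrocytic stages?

The most telling feature here is the hugely enlarged host nucleus. A Leucocytozoon megalomeront develops in a single hypertrophied cell, dividing into numerous cytomeres around that nucleus, which is often called the central body. A diameter of 100–190 µm and a thick capsule-like wall fit well, as do spleen and brain in a duck.

Could another parasite look like this? Haemoproteus can produce large, thick-walled megalomeronts and is the most serious alternative. PCR alone can miss a mixed infection, but the genus-specific probe places Leucocytozoon within the structures themselves, with controls supporting the signal. The host nucleus and the PCR result both agree with it. Plasmodium meronts and the tissue cysts of Toxoplasma or Sarcocystis would not explain that combination of architecture and labeling.

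Might the genus be right and the stage wrong? Ordinary hepatic meronts are much smaller and do not produce this degree of host cell and nuclear enlargement. A cluster of small meronts could mimic one large body in a single plane, but serial sections showing one host cell around one nucleus answer that concern. An occasional grazing section will miss the nucleus, which is expected in an object this large.

What would immunostaining change? It might reveal what the wall contains or help identify the host cell, both reasonable research questions. The stage name, however, rests on size, internal organization and the relationship to the host cell. Whether the wall stained for collagen or not, the caption would be the same, and finding antibodies that work in paraffin-embedded duck tissue could take considerable time.

Would the broader label be safer? Calling them large exo-erythrocytic stages is accurate, but it withholds the very term students should learn from such characteristic examples, without guarding against any plausible error.

On the findings you describe, I would caption them as Leucocytozoon megalomeronts, with the cytomeres, wall and enlarged host nucleus labeled, and move on.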